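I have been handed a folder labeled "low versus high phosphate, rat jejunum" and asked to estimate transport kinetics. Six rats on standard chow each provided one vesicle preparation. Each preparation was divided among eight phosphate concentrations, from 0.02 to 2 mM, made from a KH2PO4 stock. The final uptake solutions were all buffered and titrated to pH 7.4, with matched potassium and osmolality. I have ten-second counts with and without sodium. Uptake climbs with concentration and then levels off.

Seeing KH2PO4 beside higher intestinal uptake makes me pause. If this salt had been added to one group's food, it would have raised acid intake along with phosphate, and balancing the cation would not have fixed that. I would then want diets brought to equal pH with monobasic and dibasic salts. Acidity's role in those feeding responses is unproven, so I would check by running acidic and matched diets together.

But these rats all ate the same chow. Phosphate was varied only in the tubes, and every solution ended up at pH 7.4. Neither the animals nor the vesicles experienced an acidity difference between conditions. I can treat this as an ordinary saturation curve.

I will convert counts to phosphate using each solution's specific activity, subtract sodium-free uptake, and normalize to protein and time. After confirming that ten seconds falls within the linear period, I will fit v = Vmax × S/(Km + S) for each rat, where S is phosphate concentration. I will then summarize the six estimates of Vmax and apparent Km.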